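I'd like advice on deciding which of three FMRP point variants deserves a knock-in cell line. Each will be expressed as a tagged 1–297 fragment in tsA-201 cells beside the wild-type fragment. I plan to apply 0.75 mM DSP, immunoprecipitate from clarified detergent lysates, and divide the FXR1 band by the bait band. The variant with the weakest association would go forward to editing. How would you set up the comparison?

The usual approach is to crosslink at a standard dose and trust normalization to correct for differences in bait recovery, but here it would compare leftovers. In tsA-201 cells, 0.5–1 mM DSP drives most of the wild-type fragment into the pellet. Dividing by the bait band cannot tell you what was bound to the material you discarded. Use about 10 µM, which largely preserves the fragment's solubility and allows known partners to be pulled down.

1. Express all four constructs side by side, with an empty-vector control, in at least three independent experiments.

2. Wash the cells and incubate them with 10 µM DSP in PBS for 30 minutes at room temperature.

3. Stop the reaction with 20 mM Tris, pH 7.5, for 15 minutes.

4. Lyse in ice-cold 25 mM Tris-HCl, pH 7.4, 150 mM NaCl, 1 mM EDTA, 1% NP-40 and 5% glycerol with protease inhibitors. Spin and keep both fractions.

5. Immunoprecipitate from equal amounts of supernatant, wash all the beads alike, and elute in reducing sample buffer to cleave the crosslinks.

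6. Blot inputs and eluates for the tag and FXR1 within the linear range of detection. Since each variant is a new bait, run its pellet beside a matching share of its supernatant. Wild type should be mainly soluble, and a variant's ratio is comparable when it is mainly soluble too.

7. Subtract background, divide FXR1 by bait in each eluate, and express that ratio relative to wild type from the same experiment.

Report the outcome as a difference in co-recovery. How much crosslinking occurs at 10 µM is unsettled, so the ratio may reflect survival through the washes as well as association inside the cell.

Replace 0.75 mM with 10 µM throughout, and make the knock-in for the soluble variant whose FXR1-to-bait ratio is consistently lowest.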